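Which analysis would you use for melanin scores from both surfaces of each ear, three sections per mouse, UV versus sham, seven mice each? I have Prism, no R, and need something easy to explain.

I'd use a two-way repeated-measures ANOVA, with treatment as the between-mouse factor and ear surface as the within-mouse factor.

1. Average the three sections, and both ears if treated alike, to get one value per surface per mouse. Your n is seven per group, because sections aren't independent animals.

2. Make a Grouped table with UV and sham as columns, the two surfaces as rows, and seven subcolumns, one per mouse.

3. Choose two-way ANOVA with matched values stacked in subcolumns. If a value is missing, use Prism's mixed-effects option.

4. Compare UV with sham at each surface using Šídák's correction, and report the differences with 95% confidence intervals. The interaction tests whether UV affects one surface more than the other, which separate P values can't tell you. It doesn't show a net gain, since dermal melanin can fall on the shaded surface, at least in B6 ears given repeated UVB. For that, sum the two surfaces per mouse, ideally as melanin per millimeter, and compare with sham.

Plot every mouse, joining its two surfaces with a line. If the spread grows with the mean and all values are positive, analyze the logs.

If only the exposed surface matters, a Welch's t test on that surface, chosen in advance, is simpler. For coarse grades such as 0 to 3, use Mann-Whitney tests on the mouse averages, with a cutoff of 0.025 for each surface.

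For your methods, you could write: "Scores were averaged per mouse and analyzed by two-way ANOVA, with surface as a repeated measure."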